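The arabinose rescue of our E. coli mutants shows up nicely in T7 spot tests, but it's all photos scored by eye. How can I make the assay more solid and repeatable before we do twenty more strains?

Switch to efficiency of plating, using countable plaques from a dilution series. Concentrated spots can clear a lawn without productive infection, so counts are much more convincing.

1. Use one titred T7 stock throughout, stored at 4°C, and make fresh tenfold dilutions each day.
2. Grow cells to an OD600 of about 0.5 with antibiotic. Add 0.2% arabinose an hour or two beforehand, and include it in both agar layers. Avoid glucose in induced cultures.
3. Mix 100 µl of cells with 3 to 4 ml of 0.6% top agar on evenly dried plates, then spot 5 µl of each dilution in triplicate.
4. Test each mutant with the rescue plasmid and empty vector, with and without arabinose. Include wild type with empty vector in every batch. Read the empty-vector mutant on arabinose first, since the sugar alone might restore infection in sugar or surface-polysaccharide mutants, though this is uncertain in E. coli. Credit the gene only with the gain over that control. If both are equally sensitive, use a native promoter or non-sugar inducer.
5. Count at a fixed time, around three to four hours at 37°C, because T7 plaques merge quickly. Use whole plates if spots are too crowded.
6. Divide each titre by that day's wild-type titre on the same medium, and report log values from three independent days. Record no plaques as below the detection limit, and note plaque size separately.

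Pilot this on two strains with coded plates, trying 0.002 to 0.2% arabinose, before committing to all twenty. If rescue mainly changes plaque size, plate-reader lysis curves at a multiplicity of about 0.01 will capture it better.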